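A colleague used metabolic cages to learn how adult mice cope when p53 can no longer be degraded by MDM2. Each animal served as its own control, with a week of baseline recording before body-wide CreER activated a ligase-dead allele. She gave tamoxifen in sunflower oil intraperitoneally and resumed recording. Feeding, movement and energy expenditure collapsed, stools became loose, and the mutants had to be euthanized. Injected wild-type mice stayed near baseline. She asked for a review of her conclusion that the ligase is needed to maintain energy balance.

Repeat the induction with tamoxifen injected under the skin before interpreting these traces. In mice whose p53 is building up, intraperitoneal tamoxifen in oil can cause severe intestinal injury, which would itself depress feeding and movement. The same doses can be tolerated subcutaneously with similar recombination. Her baseline week contains neither the active mutation nor the injection, and her wild-type mice have only the injection. Neither comparison can expose harm that requires both.

The repeat should go as follows.

1. Add the subcutaneous route to the animal protocol. Choose a few mutants and Cre-positive wild-type littermates weighing over 20 g.
2. Give 3 mg on the first day and 2 mg on each of the next three. Volume equals dose divided by concentration, so a 20 mg/mL stock means 150 µL and then 100 µL. Move between sites on the back and inspect for leakage.
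3. Weigh daily during recording, and collect tissues 5 and 10 days after starting. Expect gut and spleen p21 to rise and then subside while p53 remains high. Liver and pancreas respond later.
4. Establish that induction worked with allele-specific PCR, p53 staining and ideally a Cre reporter. A conditional Mdm2 deletion, if available, should still lose weight by about day 4.
5. Assay plasma lipase, ALT and AST. Pancreatic or liver injury could alter metabolism even at normal weight.
6. For longer recordings, use both sexes and allow for hernias in treated males around day 60, logging these separately. Remeasure recombination at the end, because unswitched cells can repopulate tissues.

If the collapse disappears at matched dose and recombination, it cannot be attributed to ligase loss alone. The route effect rests on few animals and one allele, and the roles of oil, local drug exposure and absorption rate are unresolved. She should finish this pilot before booking a full run.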